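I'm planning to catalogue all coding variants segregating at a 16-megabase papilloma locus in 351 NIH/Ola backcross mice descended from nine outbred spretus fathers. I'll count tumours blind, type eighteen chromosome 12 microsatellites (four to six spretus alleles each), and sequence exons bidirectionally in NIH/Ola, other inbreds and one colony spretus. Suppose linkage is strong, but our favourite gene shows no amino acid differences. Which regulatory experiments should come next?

Let's draw the chromosomes that enter this cross. NIH/Ola contributes one haplotype, but nine outbred spretus fathers could contribute up to eighteen. With four to six spretus alleles per microsatellite, we already know the region varies within the colony. Yet we are sequencing one spretus, which shows us at most two haplotypes, and neither need be one that drives the linkage.

Could that animal still be representative? Microsatellites mutate quickly, so their diversity overstates coding diversity, and we would capture differences fixed between the species. But our gene shows no such amino acid difference, leaving exactly the variants that one mouse samples poorly. For an allele at 30% frequency, the chance of missing it is roughly 0.7 squared, or one half. Strong linkage doesn't rescue us, because a large effect carried by only some families can give a strong pooled signal in 351 mice. Reading both strands and adding other inbreds won't recover the missing spretus chromosomes.

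So we haven't excluded a coding change, and regulatory experiments are premature. First we split the linkage by founding father and spretus haplotype, keeping the microsatellite alleles distinct, to see which haplotypes affect tumour count. Then we sequence the interval's exons in all nine fathers, or in F1 or backcross carriers of each transmitted haplotype, and ask which variants track the effect. If the relevant haplotypes still encode an identical protein, we test allele-specific expression and splicing in skin from the corresponding heterozygotes, remembering that other genes in these 16 megabases remain candidates.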